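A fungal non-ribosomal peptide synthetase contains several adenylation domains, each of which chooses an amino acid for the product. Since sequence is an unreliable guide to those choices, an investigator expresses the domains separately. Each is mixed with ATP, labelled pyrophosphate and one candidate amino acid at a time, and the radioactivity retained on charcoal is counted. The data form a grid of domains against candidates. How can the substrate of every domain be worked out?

Begin with the reaction that generates the counts:

amino acid + ATP ⇌ aminoacyl-AMP + pyrophosphate.

The label starts in pyrophosphate, while charcoal collects ATP. A count therefore requires travel from right to left. It follows that a clear profile is informative, but an empty row has two readings: either no adenylate forms, or it forms and scarcely returns. The second has little direct evidence behind it, and its prevalence is unknown.

To look for missed activity, detect the forward product. Hydroxylamine turns the adenylate into a hydroxamate, which gives a coloured complex with iron. Since an empty row excludes no candidate, repeat that domain's full panel before changing the construct.

Use 300 µL at pH 8, with 10 µM domain, 5 mM candidate, 10 mM ATP, 15 mM MgCl₂, 75 mM Tris and 150 mM hydroxylamine. Let product accumulate for 16 hours at 30 °C. Stop with one volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, centrifuge, and record supernatant absorbance at 540 nm.

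Colour can also arise without catalysis, so define net signal as the reading minus that candidate's no-enzyme blank. Candidates that are themselves hydroxamates need exchange or mass spectrometry. For one domain in one assay, relative activity = 100 × net signal / highest net signal. The maximum gives a tentative assignment, provided it clearly exceeds the no-amino-acid control. Endpoints only rank, so close values require initial rates. Only failure in both assays directs suspicion to folding, boundaries or the panel.

Finally, transfer to the cognate phosphopantetheinylated thiolation domain adds an amino acid less one water. For n residues, the intact protein therefore gains n × (amino acid mass − 18.01 Da). Usually n is one, but excess substrate can raise it and conceal that species. Hence load with magnesium and about two equivalents each of amino acid and ATP. Reconcile the result with the peptide, in which one domain may account for several positions.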